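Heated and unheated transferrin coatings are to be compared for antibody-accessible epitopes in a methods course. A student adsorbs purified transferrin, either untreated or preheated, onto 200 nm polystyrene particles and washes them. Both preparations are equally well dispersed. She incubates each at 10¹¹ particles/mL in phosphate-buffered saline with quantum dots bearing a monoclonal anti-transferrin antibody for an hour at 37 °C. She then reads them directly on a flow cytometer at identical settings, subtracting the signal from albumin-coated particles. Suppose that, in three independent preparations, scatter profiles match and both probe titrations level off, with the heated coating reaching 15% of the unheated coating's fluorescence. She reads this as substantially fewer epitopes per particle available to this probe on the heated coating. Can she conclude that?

If the heated coating offers fewer accessible epitopes, it should bind fewer quantum dots at saturation and give a lower plateau, as observed. The task is to find whether equal epitope numbers could produce the same result.

Weaker affinity would lower binding at a single probe concentration, but the signal would keep rising as more probe was added. The same applies to probe depletion or competition from a little shed transferrin. Both titrations level off, which argues against these explanations. The albumin control accounts for free probe and approximates nonspecific binding.

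The less obvious issue is what the cytometer counts as an event. A concentration of 10¹¹ particles/mL is 100 particles per picolitre, and a conventional illuminated sample volume is of the order of picolitres or more. When the suspension is read directly, each event is therefore expected to include many particles. Its fluorescence cannot be treated as that of a single particle.

For this to create the difference, however, the unheated events would need to contain nearly seven times as many particles as the heated ones. Both samples have the same particle size, concentration and dispersion, and are read at identical settings. Their matching scatter also argues against such unequal loading, including selective clumping by the probe. Coincidence should thus affect both similarly, leaving fluorescence as a comparative measure of average binding per particle. Thresholding and baseline correction could distort the exact ratio, but would not make equally labelled, otherwise matched suspensions differ so greatly.

The same quantum dots are used in the same buffer, so a severalfold change in brightness per bound probe is implausible. Crowding of these bulky probes would cap the brighter coating first and tend to understate the difference. Three independent preparations make a single coating accident unlikely.

Finally, heating might reduce transferrin adsorption, destroy the epitope or turn it towards the polystyrene. The experiment does not distinguish these mechanisms, but each means fewer epitopes available to this probe, which is all she claims.

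She can therefore conclude that the heated coating presents substantially fewer probe-accessible epitopes per particle on average.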